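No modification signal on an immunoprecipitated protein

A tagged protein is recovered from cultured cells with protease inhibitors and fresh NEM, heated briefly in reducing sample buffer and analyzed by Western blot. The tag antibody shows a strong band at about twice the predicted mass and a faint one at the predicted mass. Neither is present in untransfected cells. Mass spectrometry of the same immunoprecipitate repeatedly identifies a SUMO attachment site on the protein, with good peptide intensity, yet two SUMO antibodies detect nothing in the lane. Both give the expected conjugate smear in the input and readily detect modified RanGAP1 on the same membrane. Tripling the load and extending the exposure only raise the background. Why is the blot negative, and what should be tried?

Most likely, the upper band is an SDS-resistant dimer that hides SUMO while leaving the tag exposed, presumably through residual structure. One SUMO adds only 15 to 20 kDa, so it would double only a small protein.

To test this, split the immunoprecipitate and give portions prolonged incubation in reducing 2× SDS buffer. Conditions vary, so try 5, 15, 30 and 60 minutes at 95 °C. Heating often aggregates membrane proteins, so if material disappears, try longer at 37 °C or 70 °C, or unheated 8 M urea sample buffer. Choose the mildest treatment that converts nearly all dimer to monomer, then probe for tag and SUMO beside your usual preparation. A new band above the unmodified monomer with both signals supports masking.

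Confirm by washing the NEM off some beads and treating with SENP2 catalytic domain in buffer containing DTT before dissociation. The SUMO signal should disappear, although buried SUMO may resist cleavage.

Check the site assignment too. With wild-type SUMO and trypsin, a diglycine remnant points to ubiquitin or NEDD8. Also confirm that your antibodies cover the identified paralog, since RanGAP1 mainly demonstrates SUMO1 detection.

If the released monomer stays negative, the conjugate may be rare, since mass spectrometry can identify a site at occupancies too low to blot. Coexpress the matching His-SUMO and Ubc9, lyse in 6 M guanidine, purify on nickel resin and blot for your tag (assuming it isn't His). Include the lysine-to-arginine mutant and a control without His-SUMO, and look above both existing bands. If that fails, analyze separate gel slices by mass spectrometry to find where the modified peptide runs.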